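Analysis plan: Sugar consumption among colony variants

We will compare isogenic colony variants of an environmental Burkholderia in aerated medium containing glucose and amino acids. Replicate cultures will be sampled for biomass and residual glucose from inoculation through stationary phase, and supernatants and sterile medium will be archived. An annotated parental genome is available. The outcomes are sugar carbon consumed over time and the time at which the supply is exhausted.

A result based on glucose alone could overstate consumption, date exhaustion too early and misorder the variants. Depending on the variant, from about a third to nearly all of the glucose may linger as gluconate before being used, even with no glucose dehydrogenase annotated. Because that range may not transfer, we will measure glucose, gluconate and 2-ketogluconate throughout, sampling densely around glucose depletion. With S as their sum in mM, consumption will be 6 × [S(0) − S(t)] mmol carbon per litre. Exhaustion will be judged from S.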